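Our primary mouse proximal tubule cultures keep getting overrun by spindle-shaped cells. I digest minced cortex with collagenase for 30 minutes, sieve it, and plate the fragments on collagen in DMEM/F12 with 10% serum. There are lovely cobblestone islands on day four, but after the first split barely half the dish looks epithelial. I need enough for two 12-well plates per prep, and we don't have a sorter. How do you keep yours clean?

Drop the serum first, because 10% favors fibroblasts and pushes tubule cells toward a spindle shape. Use DMEM/F12 with 1× insulin-transferrin-selenium, 50 nM hydrocortisone and 10 ng/ml EGF. If attachment suffers, include 1% serum for the first 48 hours, leaving the plates undisturbed.

I'd also skip the split, since passaging encourages dedifferentiation. Plate fragments directly into your two collagen-coated 12-well plates and use them around days five to seven. Start with two mice until you know your yield, and remix between wells because fragments settle quickly.

To reduce stromal carryover, pass the digest through a roughly 250 µm sieve, collect the tubules on a 70 to 80 µm mesh, rinse well and backflush them off. Let them settle for a few minutes and discard the supernatant containing single cells. If spindle cells persist, add a 45% Percoll gradient and take the lowest tubule band.

Where the spindle cells first appear is a quick clue. Separate colonies between islands suggest fibroblasts, while elongating island edges suggest dedifferentiation. Cytokeratin and PDGFRβ staining helps confirm this, whereas vimentin won't, because cultured tubule cells express it too.

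If you must split, discard the cells that lift in the first minute or two of 0.05% trypsin, then replate the remaining islands at no more than 1:2.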